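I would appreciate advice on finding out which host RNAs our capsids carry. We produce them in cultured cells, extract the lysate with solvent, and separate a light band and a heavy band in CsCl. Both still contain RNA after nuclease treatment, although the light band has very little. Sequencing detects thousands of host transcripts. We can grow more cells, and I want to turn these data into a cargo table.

Build the table from enrichment over capsid-free fractions. Cellular RNA can survive your whole purification without a capsid and may dominate the light band.

1. Process equal numbers of producing and mock cells together, ideally three times.
2. Align the tubes and collect the mock at both band positions, even if it looks blank. Buffer or total cell RNA cannot replace these fractions.
3. Dialyze, digest, extract and sequence identically, recording yields.
4. Keep transcripts above 1 count per million (CPM) in at least two samples. Test each band against its mock in edgeR, initially requiring eightfold enrichment, adjusted p below 0.01 and mean particle log2 CPM above 0.5.
5. Verify by RT-qPCR on equal fraction volumes, since proportions can hide differences in amount.
6. Check the light band for full particles by electron microscopy, and sequence total cell RNA before claiming selectivity.
7. Test whether opening the shells makes candidates nuclease-sensitive, treating the mock likewise.

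List unenriched RNAs as indistinguishable from background, which leaves nonselective capture possible. Evidence on this background is limited, so let your own mocks establish its size.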